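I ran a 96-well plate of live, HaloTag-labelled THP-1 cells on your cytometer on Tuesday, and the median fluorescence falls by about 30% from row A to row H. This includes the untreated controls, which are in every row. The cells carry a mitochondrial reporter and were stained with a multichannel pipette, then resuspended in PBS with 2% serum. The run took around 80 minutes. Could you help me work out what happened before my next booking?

My best bet is that the cells changed while waiting 80 minutes in PBS and serum. Since the controls fell too, the effect follows time or position, and the covalent Halo label is unlikely to be coming off.

1. The cells may have become stressed or kept releasing unbound dye. Look for shifting scatter and fewer live cells in later rows. Add a 30-minute washout in medium, include a viability dye, and keep the plate cool and dark in HEPES-buffered, phenol red-free medium.
2. Staining may have varied by row, through timing or uneven washing. Label in bulk if your design allows, or start and stop every row at matching intervals.
3. Settling or fluidics drift may have affected acquisition. Plot event rate and fluorescence against time, turn on mixing, and run beads before and after. If the beads drop too, let us know, as that points to the instrument.

To separate these, read an identically stained control plate from H to A, then reread row H. If A is now dimmest and H has fallen, it's time. If H is dimmest from the start, it's staining.

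If drift persists, run half plates, or fix the cells if your reporter tolerates it. Tuesday's data may still be usable if you normalise each well to its own row's untreated control.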